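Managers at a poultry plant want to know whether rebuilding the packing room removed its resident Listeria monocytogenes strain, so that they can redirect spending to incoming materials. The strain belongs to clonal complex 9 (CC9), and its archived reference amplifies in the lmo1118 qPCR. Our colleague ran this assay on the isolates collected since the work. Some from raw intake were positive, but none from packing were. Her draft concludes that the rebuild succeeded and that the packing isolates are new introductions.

The spending decision depends on what the packing isolates are, and the draft has not identified them. The resident clone may include members that lack lmo1118 yet are otherwise almost indistinguishable from the reference. Survivors of that kind would give exactly these results. An isolate can be ruled out at screening only by showing that it belongs to a different CC.

She should begin by listing the plant's previous CCs, or those usual in poultry processing, and looking for marker loss in any stored genomes. Next she should run typed positives and negatives at the samples' DNA concentration, placing each assay's cycle threshold limit just past the early true positives. This matters because a late cross-reaction accepted under a published limit could make a survivor look like a newcomer.

Keeping the CC9 positives as candidates, she should take the negatives through the other assays one at a time, starting with the commonest CC. Clear positives drop out, while intermediate and negative isolates continue. Those unassigned at the end should be confirmed as L. monocytogenes and sequenced, together with a few dropouts to test the exclusions. Leftover capacity goes to marker positives from various rooms and dates. On a tight budget, she should sample both candidate sets and call the remainder unresolved. Genome-wide distance to the archived reference then determines which are the resident strain.

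She should also report the proportion of CC9 that her first screen overlooked, Uf/(P + Uf). U is the unassigned count, f is the proportion of sequenced unassigned isolates that are CC9, and P is the marker-positive count. Searching overlooked isolates' reads for lmo1118 distinguishes loss from failed PCR more reliably than assemblies do. Evidence of common loss is limited to one clone, so her figure may be small.

A match in packing would undercut the claim of removal, and unresolved packing isolates would leave it open.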